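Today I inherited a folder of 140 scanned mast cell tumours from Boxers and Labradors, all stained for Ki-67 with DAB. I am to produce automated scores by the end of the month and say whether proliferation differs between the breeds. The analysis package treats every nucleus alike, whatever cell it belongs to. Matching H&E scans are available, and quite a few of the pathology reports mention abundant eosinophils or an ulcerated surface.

My first thought is that eosinophils do not divide, so they can only dilute the index. But that assumes they stay blue. Granulocytes often pick up weak, nonspecific DAB, and reactive stroma labels too. Most of these tumours proliferate slowly, so the bystanders could easily score positive more often than the mast cells and push the percentage up. Switching to positives per mm² would keep the same false positives. I need to separate nuclei by intensity, or a breed difference in inflammation could pass for one in proliferation.

I will outline each whole tumour, leaving out ulceration, adnexa, large vessels and lymphoid aggregates. From the H&E, I will score inflammatory cells relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).

Next I will measure mean DAB at each nuclear centre, away from edge and background signal. With 0 darkest and 255 palest, my provisional classes are strong below 70, moderate 70–120, weak 120–170 and negative above 170.

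Tuning those limits deserves most of my time. On our inflamed slides, recognisable granulocytes must fall outside the strong class while convincingly labelled tumour nuclei stay inside. I will compare staining protocols and scanners before locking anything. If our granulocytes prove to be unstained, dilution is the right expectation after all, and the restriction gains me less.

My main score will be strong nuclei divided by tumour area in mm². I will also save percent positive and every class count, since I am omitting some paler tumour cells that really are cycling.

Then I will inspect overlays in eosinophil-rich patches, check against manual counts, flag markedly inflamed cases as unreliable and rerun the breed comparison without them. I cannot call the score tumour-specific without double labelling, such as KIT with Ki-67, and I must not apply manual hotspot cutoffs to it.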